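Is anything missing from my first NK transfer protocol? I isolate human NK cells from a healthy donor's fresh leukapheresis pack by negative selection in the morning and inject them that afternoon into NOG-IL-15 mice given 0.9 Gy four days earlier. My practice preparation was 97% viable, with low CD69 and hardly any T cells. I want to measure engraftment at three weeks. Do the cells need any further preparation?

Wash, count and inject the cells the same day, as you planned. Extra preparation matters when NK cells have been expanded on feeders with IL-15 and IL-21. Those highly activated cells can cause IFN-γ release and sharp weight loss within two days in irradiated hosts, so they are first rested without cytokines for two to four days.

Yours go from donor to mouse without stimulation, so there is no culture-induced activation to wear off, and resting would only cost you cells. Keep your routine weighing and humane endpoints, and count human CD45⁺CD56⁺ cells at three weeks.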